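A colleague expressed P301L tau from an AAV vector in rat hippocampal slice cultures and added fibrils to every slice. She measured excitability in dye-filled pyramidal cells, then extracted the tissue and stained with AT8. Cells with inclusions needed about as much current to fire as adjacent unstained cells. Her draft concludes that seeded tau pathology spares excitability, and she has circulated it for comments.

The tau is virally overexpressed, which affects how the control cells can be checked. They do need checking, because extraction can conceal widespread seed-induced AT8 staining in P301S transgenic neurons, and two equally impaired groups would look alike. With a viral vector, however, unextracted AT8 may be strong even without seeds.

She should first stain seeded and unseeded transduced slices, fixed in 4% paraformaldehyde before any detergent. If both are bright, she should keep two classes, scoring inclusions blind by MC1, pFTAA or her existing extraction. Only if AT8 separates the conditions should she classify unextracted tissue with it and add an early-pathology class, thresholded against unseeded neurons.

Whichever stain she uses, the main gap is the lack of unseeded recordings. She needs mutant-tau and wild-type slices, each with and without fibrils. Her conclusion gains support if negative neighbours fire like unseeded P301L cells. A deficit would suggest undetected pathology or network effects. Results elsewhere are mixed, so these checks must be made in her own slices.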